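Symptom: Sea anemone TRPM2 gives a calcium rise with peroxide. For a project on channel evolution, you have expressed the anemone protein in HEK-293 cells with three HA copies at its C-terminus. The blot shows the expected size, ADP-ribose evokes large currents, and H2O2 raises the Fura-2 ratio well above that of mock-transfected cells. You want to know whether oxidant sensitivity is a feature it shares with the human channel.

Test the untagged anemone channel with H2O2 before drawing any evolutionary conclusion. A C-terminal triple HA gives this orthologue a peroxide response that its wild type lacks. ADP-ribose currents survive the tag, so good recordings do not validate the construct.

1. Make one version ending at the native stop and another with a stop directly after the first HA copy.
2. Image both beside the original construct and mock-transfected cells.
3. Record ADP-ribose currents at equal pipette calcium, and compare peak current divided by capacitance.

A peroxide response that shrinks with the shorter tag and is absent without a tag is an artifact. Shortening may leave some response, so base your conclusion on the untagged protein.

Check your human comparator too. There the same tag nearly erases peroxide responses and sharply lowers currents despite surface expression, and one copy followed by a stop largely repairs this. The likely explanation is disturbance of NUDT9H, a domain that the human channel needs for gating but the anemone channel appears to use for degrading ADP-ribose.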